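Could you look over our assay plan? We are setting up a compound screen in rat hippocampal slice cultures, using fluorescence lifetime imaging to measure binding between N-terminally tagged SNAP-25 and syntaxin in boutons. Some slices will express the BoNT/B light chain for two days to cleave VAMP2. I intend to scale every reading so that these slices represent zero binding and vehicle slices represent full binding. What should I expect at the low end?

Expect those boutons to remain hotspots, with roughly 10–15% bound. Cleaving VAMP2 nearly eliminates post-fusion cis complexes and shaft FRET, but SNAP-25 and syntaxin stay associated in boutons, probably as binary complexes promoted by the active zone. Your scale would erase that real binding.

Take zero from donor-only slices instead. To predict the silenced value, subtract the adjacent shaft's bound fraction from each vehicle bouton's, at matched, near-endogenous acceptor levels. Expect about that difference or slightly more. The size comes from cortical cultures, so remeasure it in your slices.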